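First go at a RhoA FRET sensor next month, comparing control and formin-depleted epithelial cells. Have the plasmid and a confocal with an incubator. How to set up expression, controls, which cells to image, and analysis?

Use ratio imaging, assuming yours is a single-chain CFP/YFP sensor, and pilot it in control cells first.

- Transfect about 0.5 µg per 35 mm glass-bottom dish, imaging 24 hours later and 48 to 72 hours into knockdown.
- Excite at 440 to 458 nm and simultaneously collect 465 to 500 and 525 to 570 nm, keeping settings fixed.
- Establish the response range with Rho activator CN03 and an inactive sensor mutant. Confirm FRET by acceptor bleaching.
- Choose dim to moderate expressers with matched brightness and confluence, since excess sensor titrates RhoGDI.
- Subtract background, register channels, mask dim pixels and divide FRET by CFP.

Aim for 20 cells per condition in each of three experiments, comparing experiment means. Measure junctions separately, because whole-cell averages can hide local changes.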